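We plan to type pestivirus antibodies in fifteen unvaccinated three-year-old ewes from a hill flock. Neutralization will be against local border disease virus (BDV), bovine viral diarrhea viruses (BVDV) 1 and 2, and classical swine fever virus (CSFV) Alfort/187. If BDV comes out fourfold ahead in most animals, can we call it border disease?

People will ask about maternal antibodies, but those are long gone at three years. My concern is that one reagent stands for a diverse class. Recognition depends on local details, so true members can score as outsiders. Sugar chemists see this when an enzyme used to detect terminal galactose leaves it untouched because it sits on another galactose.

Alfort/187 represents only CSFV genotype 1. The little evidence available indicates that sheep infected with a CSFV-related ovine pestivirus generally neutralize it less well than BDV, despite high genotype 2 titers, possibly owing to epitope variation. Your supposed result fits either infection.

Put two genotype 2 strains, such as Diepholz and Catalonia01, in the initial run, ideally with the ovine virus. Report probable BDV only if it beats genotype 2 as well. If genotype 2 is at least fourfold above BDV and BVDV, contact your veterinary authority, since these titers cannot separate the ovine virus from CSFV.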